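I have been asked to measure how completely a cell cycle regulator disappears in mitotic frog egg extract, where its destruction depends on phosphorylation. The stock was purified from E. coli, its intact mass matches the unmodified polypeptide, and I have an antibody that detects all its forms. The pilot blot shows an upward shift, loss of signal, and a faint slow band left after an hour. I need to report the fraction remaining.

Could that leftover band come from how the substrate was made? That happens when reticulocyte lysate phosphorylates a protein during translation, giving it a head start toward a hyperphosphorylated form that escapes degradation. I would then compare untreated material with a portion treated with phosphatase beads. But my stock never met lysate, and its mass shows that it carries no phosphates, so there is nothing to remove. I will add it directly, sum all forms in each lane, and divide by the sum at time zero.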